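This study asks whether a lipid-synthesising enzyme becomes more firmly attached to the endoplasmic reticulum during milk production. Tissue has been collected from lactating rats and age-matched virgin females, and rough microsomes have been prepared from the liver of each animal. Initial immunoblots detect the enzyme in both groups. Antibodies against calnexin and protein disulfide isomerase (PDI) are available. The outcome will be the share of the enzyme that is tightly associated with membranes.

We will use standard carbonate extraction for both groups. Carbonate overstates membrane association in the casein-filled organelles of lactating mammary gland, where luminal protein survives the treatment and can float with membranes. That material calls for saponin in a neutral, micelle-dissociating buffer. Our microsomes come from liver, which does not fill its secretory pathway with caseins even during lactation, so there is no reason to change the usual procedure.

Equal amounts of microsomal protein will be diluted into 100 mM sodium carbonate and held on ice for 30 minutes. Membranes will be collected by ultracentrifugation, and equivalent proportions of pellet and supernatant will be blotted beside a buffer-treated control. As routine quality checks, calnexin should stay in the pellet and PDI should be released.

For each animal, we will divide the enzyme signal in the pellet by the sum of its pellet and supernatant signals, using exposures within the linear range. We will report the difference between groups with a confidence interval, treating the animal as the experimental unit. Resistance to carbonate will be read as tight membrane association.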